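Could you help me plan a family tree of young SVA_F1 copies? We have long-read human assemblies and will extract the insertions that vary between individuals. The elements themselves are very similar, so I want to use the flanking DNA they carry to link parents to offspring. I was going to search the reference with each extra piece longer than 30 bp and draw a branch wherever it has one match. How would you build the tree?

Keep the pieces that plan throws away. Polymorphic human SVAs have 3′ transductions down to 9 bp, and a piece with several matches may be shared by the very relatives you want.

Align each insertion with 500 bp flanks to its subfamily consensus, and inspect the non-poly(A) 3′ sequence inside its target-site duplications (TSDs). Search both GRCh38 and T2T-CHM13, along with your own insertions, for parents. Align short pieces to those candidates and their flanks, seeking the parent's TSD. Treat these links as tentative until candidates chosen by SVA similarity alone clearly outmatch equally many unrelated copies just beyond their tails.

Map longer pieces in parts, since they can combine several loci. Filter hits by identity and exclude as origins those trailed by poly(A) or bracketed with an SVA by one TSD pair. Favour hits present at the corresponding chimpanzee site, and call any remaining tie ambiguous.

An excluded copy can still be an immediate parent, so keep those SVAs as possible intermediate nodes, and draw the tree with short-piece branches dashed.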